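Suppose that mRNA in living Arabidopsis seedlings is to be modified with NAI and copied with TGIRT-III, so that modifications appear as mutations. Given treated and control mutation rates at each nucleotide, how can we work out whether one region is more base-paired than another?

One would first compare mean rises over control. But a region's mean is f × a + (1 − f) × b, where f is its adenine fraction, a is adenine's mean rise and b is that of the other bases.

Although adenine usually responds strongly in SHAPE, here it rises least. Evidence is limited and the cause unknown. With a below b, increasing f alone lowers the mean.

Therefore, plot treated and control rates by base before normalizing. If adenine lags, test known unpaired sites and compare regions using b. Count quiet adenines as evidence of pairing only if unpaired ones respond.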